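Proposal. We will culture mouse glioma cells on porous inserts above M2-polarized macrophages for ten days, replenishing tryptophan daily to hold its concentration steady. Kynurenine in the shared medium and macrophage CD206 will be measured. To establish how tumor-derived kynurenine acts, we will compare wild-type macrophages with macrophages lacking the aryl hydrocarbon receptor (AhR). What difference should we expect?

Review. Tryptophan starvation would be the usual objection, but daily replenishment deals with it.

My concern is that a secreted metabolite will sit for days among cells able to process it further. One cell type can begin a pathway and another finish it, so the molecule that leaves the donor need not be the one that signals.

Here the tumor supplies kynurenine, and the macrophages can turn it into quinolinate. I suspect that much of the CD206 rise will persist without AhR, which you might misread as showing that tumor kynurenine is irrelevant. An AhR contribution does remain possible.

When kynurenine raises macrophage CD206 over nine to ten days, the likely mediator is quinolinate, probably acting through NMDA receptors, Foxo1 and PPARγ. Test this in your insert system before comparing receptor genotypes. Place wild-type or kynureninase-knockout macrophages beneath the tumor cells, with or without 20 µM quinolinate. Include macrophage-only wells of both genotypes given vehicle, 20 µM kynurenine or 20 µM quinolinate. Confirm by mass spectrometry that the knockout lowers quinolinate production. If conversion is responsible, the knockout should blunt the response to both tumor and kynurenine, and quinolinate should restore it.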